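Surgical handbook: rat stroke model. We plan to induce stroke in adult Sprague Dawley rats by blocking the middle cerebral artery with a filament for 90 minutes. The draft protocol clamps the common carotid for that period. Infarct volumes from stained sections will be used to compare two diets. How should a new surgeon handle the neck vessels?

Check where your clamp protocol produces infarcts before adopting it. In young male C57BL/6 mice, even temporary carotid closure can also infarct the posterior cerebral artery territory, roughly doubling affected animals' lesions. Results differ between labs, and in rats this is only a risk.

1. Have a blinded reader score about 20 rats for hippocampal and thalamic infarcts. Total volume alone hides location.
2. Account for early deaths and exclusions, which could conceal affected animals.
3. If you find none, keep the protocol and continue scoring, because a low rate remains possible.
4. If they occur, pilot the mouse remedy against your protocol with randomized allocation. Insert a short-coated filament through the external carotid and leave the common carotid open, to preserve posterior supply. The mouse coating is 1.5 mm, but rats need their own sizing.
5. In that pilot, tie the pterygopalatine artery until withdrawal, since collateral flow could otherwise weaken ischemia.
6. Switch only if posterior infarcts become rarer and laser Doppler still shows cortical flow falling by more than 80%.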